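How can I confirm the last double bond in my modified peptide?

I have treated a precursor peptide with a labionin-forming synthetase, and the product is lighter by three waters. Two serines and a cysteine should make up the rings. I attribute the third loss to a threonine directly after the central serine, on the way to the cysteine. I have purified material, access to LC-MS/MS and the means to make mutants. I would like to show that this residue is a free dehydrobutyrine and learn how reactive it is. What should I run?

The position of your dehydrobutyrine (Dhb), inside the ring and beside labionin's quaternary carbon, is the detail that matters. You might expect it to be protected there, but cyclization can make it far more reactive toward thiols than linear Dhb, probably through local distortion. Use mild β-mercaptoethanol labeling, and do not take heavy labeling as proof of leftover dehydroalanine or failed closure.

1. Build a linear control by changing both ring-forming serines and the cysteine to alanine. Verify that its threonine still loses water. Avoid using a threonine mutant as the control, since that change can redirect cyclization to lanthionine.
2. Establish the rings separately. Iodoacetamide should give no +57.02 Da product, and fragmentation inside the rings should be suppressed. Then hydrolyze, derivatize and run LC-MS, because labionin has the same intact mass as lanthionine plus dehydroalanine.
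3. Check for a histidine that could add to the Dhb. Some synthetases make this link, which removes the alkene without a mass change. Protect that histidine or substitute alanine. The substitution also tests whether histidine contributes to the reactivity.
4. Mix each peptide at about 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Look for +78.01 Da at one hour and five hours. Harsher treatment could hide the difference between the peptides.
5. Compute f = adduct/(adduct + unreacted), which assumes similar ionization, and see whether k = −ln(1 − f)/t is consistent between the samples.

For activated Dhb, expect one adduct reaching roughly a third of the material after an hour and around three quarters or more after five. Early partial labeling therefore need not indicate a mixture. The linear control may show nothing, even though it contains Dhb.

These expectations rest on just one scaffold, so measure other positions or ring types directly. Ready reaction with a thiol also does not guarantee reaction with weaker nucleophiles.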